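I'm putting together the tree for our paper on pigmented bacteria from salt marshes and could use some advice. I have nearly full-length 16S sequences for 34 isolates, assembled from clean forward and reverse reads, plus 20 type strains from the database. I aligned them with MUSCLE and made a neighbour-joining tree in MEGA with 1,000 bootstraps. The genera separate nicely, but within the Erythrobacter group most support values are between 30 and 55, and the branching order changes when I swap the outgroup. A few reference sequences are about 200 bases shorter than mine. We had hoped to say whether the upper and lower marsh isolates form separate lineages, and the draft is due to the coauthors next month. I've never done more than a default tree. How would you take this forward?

Most likely, 16S simply varies too little to resolve your Erythrobacter isolates, so the marsh question remains open.

Run one maximum likelihood tree in IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps, treating 95 as good support and collapsing weaker branches. Root it with two or three close relatives. Keep the short references with their ends as missing data, since complete deletion discards those positions from every sequence.

To test for lineages, send the Erythrobacter isolates for genome sequencing now, or five or six per zone across your sites, and build a core gene tree. Sequencing rpoB and gyrB is the cheaper alternative.

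If neither fits the deadline, compare 16S sequence types between zones with Fisher's exact test, and report the relationships within the genus as unresolved.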